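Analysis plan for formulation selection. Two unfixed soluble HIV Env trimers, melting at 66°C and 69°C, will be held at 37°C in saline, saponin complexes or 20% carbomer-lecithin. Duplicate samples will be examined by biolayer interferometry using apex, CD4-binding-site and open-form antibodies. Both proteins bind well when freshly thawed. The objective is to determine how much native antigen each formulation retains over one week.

Sampling will allow for early, complete loss. Carbomer-lecithin can remove all detectable binding within three days even from thermostable Env, so discounting saline stability moderately would mislead. That arm will be sampled at 0, 2, 6, 12, 24, 48 and 72 hours and on day seven, with later samples minimally diluted. The other arms will be sampled daily, anticipating roughly half remaining in saponin and most in saline. These expectations rest on few trimers and will be checked in a pilot.

Apex and CD4-binding-site retention will each equal 100 × response at time t / untreated starting response, within the linear range. Their ratio will not be used, because they can fall together. Background-level readings will be reported as below detection. Open-form responses will be reported directly, with native gels establishing whether trimer remains.

If decay is rapid, we will change adjuvant or fix 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature, quenching with 50 mM glycine, pH 7.5. After open-form removal, size exclusion and an apex-binding check, fixed and unfixed protein will be retested together. Conclusions will concern in vitro stability only.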